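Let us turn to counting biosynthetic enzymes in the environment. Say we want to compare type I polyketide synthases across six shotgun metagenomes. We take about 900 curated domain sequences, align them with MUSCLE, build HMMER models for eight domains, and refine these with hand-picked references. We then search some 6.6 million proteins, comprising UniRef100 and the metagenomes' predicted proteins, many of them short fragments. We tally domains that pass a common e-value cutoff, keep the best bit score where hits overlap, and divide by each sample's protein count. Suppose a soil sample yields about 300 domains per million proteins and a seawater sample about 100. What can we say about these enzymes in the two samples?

Consider a fatty acid ketosynthase from a seawater bacterium passing through this procedure. Its gene is sheared, sequenced and translated as a fragment, losing the neighbouring sequence that would reveal whether it stood alone or belonged to a multidomain enzyme. It then meets a model built from its polyketide relatives, whose fold and catalytic motifs it shares, and can readily pass the cutoff. Keeping the best bit score does not rescue its identity, because no fatty acid synthase model competes for it. It is counted as PKS I.

The same can happen to malonyl transferases, short-chain reductases, alcohol dehydrogenases and carrier domains from peptide synthetases. Nearly every bacterium carries several such relatives, giving roughly a thousand or more per million proteins. Admitting only a tenth would match the entire seawater count. Hand-picked references do not establish that these are excluded.

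Meanwhile, a true PKS fragment scores lower simply because it is short, and may fall below a full-length relative. Tightening the common cutoff therefore loses real hits, especially among short carrier domains. Neither error need cancel between samples with different communities and fragment lengths.

The supported statement is that soil yields three times as many PKS-like domain matches per predicted protein. Soil may well be richer in type I PKS, but these counts establish neither its abundance nor a threefold difference. Hits should be placed in trees containing both PKS and non-PKS relatives, especially for ketosynthases, with thresholds calibrated on fragmented known sequences. Confirmed domains can then be compared at matched lengths, normalised to single-copy genes.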